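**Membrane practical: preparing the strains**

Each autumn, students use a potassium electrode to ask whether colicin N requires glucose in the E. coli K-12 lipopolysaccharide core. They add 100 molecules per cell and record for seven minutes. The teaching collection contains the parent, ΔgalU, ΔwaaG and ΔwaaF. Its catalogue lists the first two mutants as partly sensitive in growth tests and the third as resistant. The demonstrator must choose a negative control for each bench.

1. Issue ΔwaaF, with ΔwaaG to test glucose specifically. Both lack transferases needed to build the receptor, and both should stay flat in short runs.
2. Label ΔgalU as a test strain. It lacks a precursor supplier and responds almost like the parent, probably because some receptor remains.
3. Before class, run every strain with and without colicin at the class dose and duration. Approve a control only if its traces match across three independent runs, because identical growth ratings can conceal opposite efflux responses.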